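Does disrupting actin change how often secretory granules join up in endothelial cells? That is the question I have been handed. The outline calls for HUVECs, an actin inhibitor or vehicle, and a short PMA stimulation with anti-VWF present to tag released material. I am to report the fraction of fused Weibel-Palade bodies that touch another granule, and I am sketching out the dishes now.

Having the same antibody in both dishes will not make it cancel out. With PMA-treated HUVECs, anti-VWF barely lifts contacts and cytochalasin E does not lift them, yet the pair brings them to roughly half of fused granules. Subtracting vehicle leaves that joint effect looking like the drug's own. Other actin inhibitors may or may not behave this way, so I will allow for it whichever I use. I am rewriting the outline to stimulate without antibody, fix, immunogold-label external VWF, and then score serial sections.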